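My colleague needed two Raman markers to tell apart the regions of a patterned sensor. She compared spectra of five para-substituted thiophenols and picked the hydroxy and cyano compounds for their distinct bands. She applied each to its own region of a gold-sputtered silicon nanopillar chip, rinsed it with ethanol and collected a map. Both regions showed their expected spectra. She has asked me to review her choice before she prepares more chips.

Picking reporters by spectrum alone is routine, and its weakness is that it ignores surface charge. That matters in citrate gold suspensions, where thiols displace citrate and electron donors such as hydroxy let the particles aggregate. There, one first shortlists substituents with high Hammett σp.

Her gold is a film sputtered onto silicon, so nothing depends on charge to stay dispersed. Distinct bands are the right criterion, and her choice is sound. She should prepare the remaining chips with the same pair, rinsing and mapping them as before.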